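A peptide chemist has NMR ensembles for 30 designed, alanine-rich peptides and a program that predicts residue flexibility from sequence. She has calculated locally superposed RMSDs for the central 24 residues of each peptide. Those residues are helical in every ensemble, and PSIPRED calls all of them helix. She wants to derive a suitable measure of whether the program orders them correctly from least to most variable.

Use the ordinary Spearman correlation within each peptide. To see why, write a residue's RMSD as y = m(c) + e, where m(c) is the mean for its secondary structure class and e is the remainder. When classes are mixed, a program can earn correlation through m alone, and must beat a coil > strand > helix rule. Here every residue is helix, so m is constant and rank(y) = rank(e). The rule has nothing to rank. Calculate the Pearson correlation between tie-averaged prediction and RMSD ranks, then test the 30 coefficients against zero.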